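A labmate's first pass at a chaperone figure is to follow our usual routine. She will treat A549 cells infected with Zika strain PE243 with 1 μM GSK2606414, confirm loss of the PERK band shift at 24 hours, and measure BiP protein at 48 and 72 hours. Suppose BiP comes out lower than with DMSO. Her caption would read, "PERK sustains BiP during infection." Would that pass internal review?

I would send the caption back. In this system, GSK2606414 keeps PERK blocked but also partially lowers IRE1α phosphorylation at 48 and 72 hours, exactly when she measures BiP. Even adding IRE1α to her 24-hour blot would miss this, because it is still spared then.

The essential revision is to blot PERK, phospho-IRE1α and total IRE1α in the same lysates as BiP. She needs infected and mock cultures with drug or DMSO at each harvest, confirmed viability and three independent repeats. Using low exposures, she should divide phospho-IRE1α by total, normalize to the time-matched DMSO mock, and compare drug with vehicle.

ATF4 and spliced XBP1 cannot stand in for these blots. Even without drug, ATF4 is undetectable by 48 hours and splicing declines after 24, while both sensors stay phosphorylated.

Naming PERK as the cause requires a time when it is blocked and IRE1α is spared. She should expect both to fall at her harvests, and then caption the figure, "BiP is reduced by a treatment that lowers both PERK and IRE1α phosphorylation."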